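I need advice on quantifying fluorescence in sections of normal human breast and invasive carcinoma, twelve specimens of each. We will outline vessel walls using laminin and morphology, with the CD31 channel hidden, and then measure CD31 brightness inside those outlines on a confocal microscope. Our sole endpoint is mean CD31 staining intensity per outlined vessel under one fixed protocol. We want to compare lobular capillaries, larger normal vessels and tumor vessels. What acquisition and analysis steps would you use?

An ordinary intensity analysis suits this question. CD31 can mislead when it is used to count vessels in these tissues, since lobular capillaries can be CD36-positive without detectable CD31, while carcinoma vessels are CD31-positive. Labs differ in how much of this they see, so anyone measuring density should check their assay with a CD36 co-stain. Your endpoint, though, is the staining itself, and your outlines are drawn independently of it. A dim capillary stays in the data and is part of the answer.

First, cut all sections at the same thickness, and keep retrieval, antibody concentration and incubation times constant. Mix normal and carcinoma specimens within each batch, and include a common reference section and a control without primary antibody.

Second, choose laser power and gain so that the brightest vessels do not saturate the detector. Lock those settings, along with the pinhole, pixel size and scan speed. Image the reference section at each session to reveal drift.

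Third, select fields and draw the outlines with CD31 hidden, as you propose. Assign each vessel to one of your three classes at this stage. Keep red cells out of the outlines, since their autofluorescence can add signal.

Fourth, measure mean intensity within each outline and subtract background by one consistent rule. Retain vessels whose signal is at background level, because dropping them would raise the average of the dimmest class.

Fifth, summarize each class within each specimen, and treat the specimen as the unit of replication. Use a paired comparison for capillaries and larger vessels from the same normal specimen, and plot the distributions as well as the averages.

Finally, describe background-level readings as undetectable under your protocol, which is what the measurement supports. Proceed with laminin and CD31 as designed, and report the intensities for all three classes.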